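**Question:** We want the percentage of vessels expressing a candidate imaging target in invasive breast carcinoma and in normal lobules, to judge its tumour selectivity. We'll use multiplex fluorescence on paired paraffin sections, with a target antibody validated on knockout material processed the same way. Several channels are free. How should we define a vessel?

**Best answer:** People will ask about your target antibody's specificity, but the knockout validation addresses that.

Think about the denominator, which must cover two different populations. An identifying feature that some members lack silently removes them. In *Listeria* tracing, screening on one lineage gene can discard bacteria from the very clone being sought.

With the conventional CD31 mask, you might never examine most normal capillaries. If they express your target, it would look more tumour-selective than it is.

Lobular capillaries can be predominantly CD36-positive, with neither CD31 nor von Willebrand factor detectable, whereas carcinoma vessels have CD31 and mostly lack CD36. Experience differs across labs, so measure the CD36-only share yourself. Stain both markers separately on one section, remove adipocytes, and confirm that CD36-only structures have laminin sheaths and join recognised vessels. Score your target across all validated vessels with either marker.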